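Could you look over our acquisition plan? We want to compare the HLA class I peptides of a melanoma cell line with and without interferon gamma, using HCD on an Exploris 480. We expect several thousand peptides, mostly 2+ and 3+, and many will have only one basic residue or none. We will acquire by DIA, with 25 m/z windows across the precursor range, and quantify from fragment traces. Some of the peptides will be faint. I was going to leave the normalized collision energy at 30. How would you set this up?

Each spectrum in your experiment arises when the quadrupole passes everything in a 25 m/z window and those ions are fragmented together. Peptides of different sequence and charge all receive that window's energy setting. This decides the matter, and your general-purpose setting is right.

Individual energies matter in sensitive targeted assays, where precursors are isolated one at a time. On this instrument, precursors with more charges than Arg, Lys and His residues have lower optimal energies as a group, sometimes in the mid-teens. For such an assay, you would infuse synthetic peptides, sweep the normalized collision energy (NCE) from 4 to 42 for each charge state, and use each measured optimum.

Your samples will contain precursors of that kind, but they will share windows with others that need more energy. You cannot lower the setting for one without lowering it for its neighbors. Proceed as follows.

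1. Keep NCE 30 across the windows, since it has to serve a mixed population.
2. Run a pooled sample to confirm that the windows cover your precursors and that the cycle time gives enough points across each chromatographic peak.
3. If you use a spectral library, choose one acquired or predicted for matching fragmentation settings, so that its relative fragment intensities resemble yours.
4. Prepare biological replicates of treated and untreated cells, and inject them in random order with the same method.
5. Repeat the pooled sample at intervals to follow drift in signal and retention time.
6. Search with settings suited to nontryptic peptides, control the false discovery rate, and compare each precursor between conditions using the same fragments.

This survey needs no synthetic peptides for energy tuning. Go ahead with the DIA method at 30.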